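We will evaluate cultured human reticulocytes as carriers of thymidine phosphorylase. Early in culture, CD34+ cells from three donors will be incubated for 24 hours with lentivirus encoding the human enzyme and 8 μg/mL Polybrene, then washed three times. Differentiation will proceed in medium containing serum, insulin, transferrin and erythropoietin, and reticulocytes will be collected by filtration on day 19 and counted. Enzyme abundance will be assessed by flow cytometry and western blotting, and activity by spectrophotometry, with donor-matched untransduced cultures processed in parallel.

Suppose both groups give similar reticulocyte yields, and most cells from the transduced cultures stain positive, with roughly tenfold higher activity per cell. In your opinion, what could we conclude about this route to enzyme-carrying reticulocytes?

I first wonder whether enzyme carried in with the virus could explain the signal. Three washes, over two weeks of culture and an expansion of roughly a hundredfold or more should dilute it to very little. A tenfold activity gain with most cells staining positive points to expression that survived enucleation. Could leftover nucleated cells supply it? At an illustrative 2% of the filtrate, each would need about 450 times the control activity, and they would not explain the widespread staining.

I also consider whether transduction or overexpression disturbs maturation. A reticulocyte holds roughly 30 pg of hemoglobin, whereas even a million enzyme subunits of about 50 kDa weigh under 0.1 pg. That is little extra protein, and it is cytosolic. Similar yields after filtration, which itself requires cells to deform, argue against a major defect in enucleation or flexibility, although subtler changes remain unmeasured.

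I would conclude that the route works as an in vitro proof of principle: transduced CD34+ cells produce reticulocytes retaining active thymidine phosphorylase at about ten times the control level, with no evident cost in yield. Thymidine clearance by intact cells at plasma concentrations and survival in circulation are the next steps toward judging therapeutic value.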